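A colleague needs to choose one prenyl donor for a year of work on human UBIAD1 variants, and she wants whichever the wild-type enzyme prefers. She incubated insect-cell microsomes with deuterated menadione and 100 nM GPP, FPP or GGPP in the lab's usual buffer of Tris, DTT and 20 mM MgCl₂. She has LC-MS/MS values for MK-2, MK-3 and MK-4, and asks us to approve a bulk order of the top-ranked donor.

The order should wait, because her buffer favors shorter donors. In these microsomes, added magnesium stimulates the GPP and FPP reactions up to 30 mM, whereas GGPP gives the most MK-4 with none added. She should run each donor at 0, 0.1, 1, 10 and 30 mM MgCl₂, then rank them both in a shared buffer and at their separate optima. Her chosen donor should receive a supplement only if it benefits. Laboratories disagree about this behavior, so she should trust her own curves and recheck magnesium and pH whenever the preparation changes.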